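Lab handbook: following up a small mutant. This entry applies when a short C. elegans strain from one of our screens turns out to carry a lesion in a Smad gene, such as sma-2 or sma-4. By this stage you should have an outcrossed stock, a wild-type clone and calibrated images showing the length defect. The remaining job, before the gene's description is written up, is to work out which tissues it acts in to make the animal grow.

1. Work in a null background where possible, because missense protein may interfere with rescue.
2. Express your cassette from its native promoter to learn how much rescue is attainable. Retain small introns, remove large ones that might carry enhancers, and confirm that any tag preserves function.
3. **Use elt-3 first for the hypodermis.** The familiar rol-6 and dpy-7 promoters can rescue collagen defects yet fail with a Smad, and extra DNA is unlikely to help. Their cycling with molts is a possible but untested cause. Even with elt-3, expect perhaps half of native rescue or less.
4. **Inject drivers singly and together.** Mixing needs no new cloning. For the pharynx, pair myo-2 with marg-1 if possible, since myo-2 misses marginal cells.
5. Found several lines from fluorescent larvae, because picking adults invites selection for size.
6. Measure synchronized worms at 20°C, 96 hours after egg laying and again when all are laying, near 120 hours. Rescued worms mature earlier, which exaggerates the first reading.
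7. Calculate each line's percentage gain as 100 × (transgenic mean / non-transgenic sibling mean − 1), and judge it against the native construct.
8. **Exclude no tissue on a lone failure.** Compare another tissue's driver with and without the failed construct. An apparently inert hypodermal construct can add substantially to pharyngeal rescue, suggesting that the hypodermis contributes.
9. If a non-hypodermal driver rescues, look for hypodermal leakage, which could explain the effect. Take long-exposure reporter images, and confirm that this promoter driving dpy-7 cannot rescue a dpy-7 mutant.
10. Report that a tissue can contribute, since rescue does not prove a normal requirement.

This ranking is provisional and rests mainly on sma-3. Results elsewhere are mixed, and the case against dpy-7 is weaker than that against rol-6. Check it for your gene by running a collagen promoter beside elt-3 with the same cassette and allele.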